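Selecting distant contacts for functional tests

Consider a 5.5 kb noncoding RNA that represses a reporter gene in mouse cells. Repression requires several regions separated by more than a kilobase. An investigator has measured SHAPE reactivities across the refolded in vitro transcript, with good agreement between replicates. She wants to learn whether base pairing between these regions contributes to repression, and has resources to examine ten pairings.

Candidates should come from two full-length folds, one with SHAPE and one using thermodynamics alone. The reason lies in the restraint energy, m × ln(reactivity + 1) + b. At m = 2.6 and b = −0.8 kcal/mol, pairing is penalized above a reactivity of about 0.36. This favors the prevailing conformation in the tube and can conceal transient or protein-dependent contacts, even among suboptimal structures.

Sample both folds without a distance limit, forcing only independently verified structures. Choose the four most probable shared long-range helices and the three most probable unique to each fold. Neither reactive strands nor local alternatives should lower the rank of a thermodynamics-only helix, because functional partners can rest in loops or competing stems.

Test each by compensatory mutation. If the single mutants retained 0.4 and 0.5 of wild-type activity, independent defects would predict 0.2 for the double. Activity clearly above 0.5 would support pairing, even without full recovery.

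This procedure rests on little evidence. Its allocation is a starting guess, to be revised as rescue results accumulate.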